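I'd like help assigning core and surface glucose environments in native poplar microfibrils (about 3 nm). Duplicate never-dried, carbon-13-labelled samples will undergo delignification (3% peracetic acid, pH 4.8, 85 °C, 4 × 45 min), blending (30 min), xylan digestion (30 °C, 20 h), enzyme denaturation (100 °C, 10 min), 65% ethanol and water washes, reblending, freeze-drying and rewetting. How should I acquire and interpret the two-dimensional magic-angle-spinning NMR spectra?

Let's start with the usual rule that C4 near 89 ppm means core and 84 ppm means surface. It grew from work on highly crystalline celluloses and pulps, and assumes that conformation tracks position. In a 3 nm fibril, most chains are at the surface, and C4 largely reflects local conformation, including that of the hydroxymethyl group. Some surface residues can therefore resonate near 89 ppm, so we need independent evidence of location.

Does our preparation preserve those environments? Mild peracetic acid and brief boiling in water should leave cellulose I intact, as they are far from mercerizing or hydrothermal conditions. Xylan removal and freeze-drying can bring fibrils together and reduce water access. Misassignment would require extensive fusion, whereas modest broadening and intensity changes are likelier after rewetting. An overlay with untreated, never-dried wood will show whether the native shifts survive.

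We can therefore proceed with well-hydrated samples at high field, using roughly 12–15 kHz spinning and 10 °C. We acquire a cross-polarization refocused INADEQUATE to trace each glucose from C1 to C6, then DARR or PDSD at about 30 ms for intraresidue correlations and 200–400 ms for neighbours. We add a water-edited correlation with about 2 ms of proton diffusion, checked against a buildup series.

We assign core environments where C4 near 89 ppm and C6 near 65 ppm coincide with slow water buildup. Fast buildup indicates surface, even at 89 ppm. For populations, we use fully relaxed direct excitation and fit individual environments, without equating the 89:84 ratio with core:surface.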